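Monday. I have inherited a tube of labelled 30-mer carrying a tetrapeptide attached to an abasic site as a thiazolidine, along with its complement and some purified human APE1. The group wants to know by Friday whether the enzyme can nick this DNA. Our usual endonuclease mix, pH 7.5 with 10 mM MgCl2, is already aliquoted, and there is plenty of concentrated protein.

A blank in that mix would settle nothing, because even micromolar APE1 barely cuts this kind of adduct there. I need a second series at pH 6.8 with 0.1 mM MgCl2, allowing for EDTA carryover. Lowering magnesium matters most. I expect saturation near 20 nM enzyme and a half-life of tens of minutes, so past the plateau I will add time. I will follow adduct loss against an enzyme-free tube, then use a 3′ label to look for a slower fragment that retains the peptide. Friday's answer must name the buffer.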